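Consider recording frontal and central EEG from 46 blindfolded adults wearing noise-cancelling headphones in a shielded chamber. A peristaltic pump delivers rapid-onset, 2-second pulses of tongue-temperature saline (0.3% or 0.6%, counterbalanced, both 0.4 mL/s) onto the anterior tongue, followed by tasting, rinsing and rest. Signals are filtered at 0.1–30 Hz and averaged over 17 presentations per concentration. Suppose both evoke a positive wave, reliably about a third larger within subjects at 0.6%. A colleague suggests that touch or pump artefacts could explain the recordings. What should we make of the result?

I picture what the tongue experiences. After a rinse and a rest, it receives 0.8 mL of liquid over two seconds. There is little temperature change, but mechanoreceptors will register the arrival, and that response is time-locked, so it survives averaging. Pump interference could survive too. My colleague is therefore right that some of either waveform might have nothing to do with taste.

But could that make one wave a third larger? The tongue receives the same flow, volume and onset in both conditions, and the solutions differ negligibly in density and viscosity. The pump does the same work, while the blindfold and headphones limit other cues. Touch and motor interference should contribute equally to both averages and largely cancel in the comparison. The stronger saline does conduct better, but to matter it would need an electrical path from the apparatus to the participant. A peristaltic pump keeps the liquid inside insulating tubing, and I would expect switching pickup to follow the motor's timing closely, so this seems an unlikely explanation.

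I also ask whether the taste cells are still responsive on later trials. They encounter roughly 50 or 100 mM sodium chloride, both above typical resting salivary sodium and well below saturation. Rinsing and rest allow recovery from each brief exposure, and counterbalancing spreads any remaining adaptation across the concentrations. If the stronger solution caused more adaptation, that would tend to shrink the difference. What changes systematically for the tongue is how much salt it encounters.

I would read the result as a concentration-dependent neural response to salt, most likely gustatory at these mild concentrations. Touch or pump artefacts do not plausibly explain the increase. They may contribute to the absolute amplitudes, so the one-third figure describes the recorded wave and need not be the proportional increase in its taste component alone.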